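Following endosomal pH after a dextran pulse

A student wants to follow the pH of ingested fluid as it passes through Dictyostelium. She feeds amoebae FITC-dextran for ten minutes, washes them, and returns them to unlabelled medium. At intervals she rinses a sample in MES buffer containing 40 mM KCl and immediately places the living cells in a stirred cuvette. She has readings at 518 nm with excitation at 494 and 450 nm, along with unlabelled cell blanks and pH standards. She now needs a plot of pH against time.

Buffer salt becomes a concern when Dictyostelium vesicles are released from the cell. During isolation, more than about 25 mM monovalent ions can cause aggregation and loss of acidity, which is the reason for replacing KCl with about 210 mM sucrose in HEPES/Tris. That sensitivity is not found consistently, and anyone isolating vesicles should test it with a salt series at fixed osmolarity.

Here, however, the cuvette holds living cells. Their endosomes remain surrounded by cytosol and supplied with ATP, so there is no isolation damage to prevent. The student can keep her buffer and use the ordinary calculation.

1. Subtract the unlabelled cell signal at each excitation wavelength.
2. Divide the corrected 494 nm reading by the corrected 450 nm reading.
3. Convert each ratio to pH with the standard curve, flagging values near its flat acidic end.
4. Plot pH against time since the pulse.

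Each point describes the labelled compartments collectively. A fall followed by a rise can be read in the usual way, as acidification followed by maturation into less acidic compartments.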